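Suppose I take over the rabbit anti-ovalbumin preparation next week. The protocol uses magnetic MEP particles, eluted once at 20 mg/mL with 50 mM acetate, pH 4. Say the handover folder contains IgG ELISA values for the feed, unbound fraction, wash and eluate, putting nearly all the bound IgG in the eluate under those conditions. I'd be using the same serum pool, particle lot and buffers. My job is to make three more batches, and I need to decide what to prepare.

The elution is the step I'd think about. With rabbit antibody on these particles at around 20 mg/mL, weak acetate can leave upwards of four-fifths behind. Raising it to 0.5 M at the same pH then gets most of the antibody off, along with more albumin. Labs get different results here, which is why I'd compare the two strengths if I were starting with untested material.

This material has been tested, though. Feed minus unbound fraction and wash gives the amount bound, and the eluate accounts for nearly all of it. Those are IgG-specific values, so albumin isn't padding the recovery. They also come from my working particle concentration, with the serum pool and particle lot I'll be using. The folder already answers the question that a comparison would ask.

Stronger acetate would have almost no antibody left to release and could cost me purity. I'll prepare enough 50 mM acetate, pH 4, for three batches and run the protocol as written.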